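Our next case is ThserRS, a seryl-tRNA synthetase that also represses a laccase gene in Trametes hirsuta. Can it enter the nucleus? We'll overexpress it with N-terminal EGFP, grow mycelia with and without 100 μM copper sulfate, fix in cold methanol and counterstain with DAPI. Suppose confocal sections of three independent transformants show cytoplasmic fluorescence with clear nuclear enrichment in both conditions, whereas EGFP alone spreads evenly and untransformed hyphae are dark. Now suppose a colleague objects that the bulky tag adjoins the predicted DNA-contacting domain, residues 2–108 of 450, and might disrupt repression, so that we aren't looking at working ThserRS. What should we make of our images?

The objection concerns repression, whereas the experiment asks about location. EGFP beside residues 2–108 could well weaken DNA binding, but a protein need not repress anything to be imported. Impaired binding would tend to reduce nuclear retention, and a masked import signal would reduce entry. To overturn a positive result, the tag would have to create nuclear accumulation, which is unlikely when EGFP alone spreads evenly.

Cleavage is another possibility, since released EGFP can diffuse through nuclear pores. That would also give an even signal, so it cannot readily explain enrichment. The intact fusion is roughly 77 kDa, and about twice that as the usual synthetase dimer, making passive entry slow. Overexpression could alter the proportion in each compartment, but abundance alone would not concentrate the protein in nuclei without some import or retention.

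The images therefore support the conclusion that ThserRS can enter the nucleus, with or without added copper, while the cytoplasmic pool fits its role in translation. They do not establish the native protein's nuclear fraction or whether the fusion represses laccase. A functional test would be needed for that last claim, but the localisation result stands without it.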